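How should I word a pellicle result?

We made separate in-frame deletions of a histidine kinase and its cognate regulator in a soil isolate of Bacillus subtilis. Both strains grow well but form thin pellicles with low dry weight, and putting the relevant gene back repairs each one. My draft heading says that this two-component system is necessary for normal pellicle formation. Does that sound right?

Best answer: Matching defects can arise because pellicles need the system, or because each deletion leaves a partnerless protein that interferes with them. Adding the gene back cures either problem. Evidence on how often interference occurs is sparse, so check by making an unmarked double deletion and weighing its pellicles alongside those of the parent and both singles. Keep your heading if the double is defective and both genes together rescue it. If its confidence interval excludes a meaningful deficit, the system is unnecessary in that medium. Meanwhile, say only that each deletion thins the pellicle.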